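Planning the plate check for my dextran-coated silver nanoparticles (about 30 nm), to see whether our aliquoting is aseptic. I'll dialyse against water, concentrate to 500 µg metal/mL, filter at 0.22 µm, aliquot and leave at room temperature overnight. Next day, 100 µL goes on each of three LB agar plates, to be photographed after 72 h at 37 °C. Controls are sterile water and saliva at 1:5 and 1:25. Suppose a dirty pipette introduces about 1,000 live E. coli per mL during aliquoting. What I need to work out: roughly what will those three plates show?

At 1,000 cells per mL, each 100 µL portion carries about 100 cells, so the simple expectation is about 100 colonies per plate. The contamination comes after filtration, so the filter won't remove it.

That count assumes the bacteria survive the night, and they will be sitting in 500 µg/mL of nanosilver. Dialysis removes existing dissolved silver, but the particles keep releasing ions in aerated water, and dextran doesn't seal the surface. In water, with almost no chloride or protein to bind them, silver ions kill E. coli over hours at roughly tens to hundreds of ng/mL. Dissolving just 0.1% of this stock would supply 500 ng/mL, against a very small inoculum. LB would bind much of the silver on plating, but that won't revive dead cells.

The controls won't reveal this. Water should stay blank and saliva should grow, but neither contains particles.

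To check recovery, I can spike about 1,000 cells per mL into both particles and plain water, then plate immediately and after the overnight hold, using a thiosulfate/thioglycolate neutraliser. To test the aliquoting itself, I should dispense sterile broth with the same pipettes and tubes and incubate it.

The three plates will most likely show no colonies, or at most a stray few, despite the dirty pipette. Blank plates would not show that our aliquoting is aseptic.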